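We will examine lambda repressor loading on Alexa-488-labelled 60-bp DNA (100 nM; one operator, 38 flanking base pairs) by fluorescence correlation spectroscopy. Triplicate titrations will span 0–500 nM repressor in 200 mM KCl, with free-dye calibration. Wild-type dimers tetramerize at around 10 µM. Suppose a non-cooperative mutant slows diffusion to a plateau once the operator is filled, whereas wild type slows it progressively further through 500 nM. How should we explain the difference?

Fluorescence correlation spectroscopy times labelled DNA as it crosses the focus, so bound protein lengthens the diffusion time while free protein is invisible. Repressor dimers bind DNA through their N-terminal domains and contact other dimers through their C-terminal domains. A dimer on the operator can therefore stabilize a neighbour on otherwise weak, nonspecific DNA, and 38 flanking base pairs offer room for a site of about 17.

The same contacts could bridge two fragments, which would also slow diffusion. However, operator-bound dimers are present at no more than 100 nM, a hundredfold below the tetramerization concentration, so only roughly 1–2% of fragments should pair. That is too few to shift the average appreciably. Bridging should also level off or decline once operators are filled and spare dimers compete for the contacts, whereas this slowing continues. A second dimer on the same fragment gains both protein and DNA contacts at once, so it can bind well below 10 µM.

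We will therefore attribute the difference to cooperative loading of additional wild-type repressor onto the DNA beside the occupied operator. The mutant's plateau represents a single operator-bound dimer and shows that independent nonspecific binding is negligible at this salt concentration. Wild type goes further because its bound dimer recruits a neighbour, and the continuing rise indicates that this weaker step is not yet saturated at 500 nM.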